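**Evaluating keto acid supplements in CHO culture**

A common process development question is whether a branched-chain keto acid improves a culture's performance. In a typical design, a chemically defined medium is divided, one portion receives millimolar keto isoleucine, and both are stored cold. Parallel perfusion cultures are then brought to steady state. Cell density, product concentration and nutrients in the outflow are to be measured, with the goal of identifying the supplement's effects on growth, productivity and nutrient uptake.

Two media made from one base need not deliver the same nutrients. Keto isoleucine can lower riboflavin before any cells are present, probably by accelerating its chemical degradation. At 10 mM in refrigerated CHO medium, the LC-MS signal can drop by approximately two-thirds. This figure conveys the scale of the problem, but calculations require measured concentrations.

Begin by assaying riboflavin in each finished, cell-free medium, which is the most important step. Take samples directly after mixing and at the end of the customary storage period, from both foil-covered and normally lit containers. Account for matrix effects by standard addition: spike aliquots with known amounts of riboflavin, plot signal against added concentration and read the original concentration from the magnitude of the horizontal intercept.

Next, address any gap. A loss confined to lit containers may respond to shielding. A loss that also occurs under foil might be remedied by adding the keto acid immediately before use or by bringing riboflavin back to the control concentration. Assay again after any change.

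Then calculate specific uptake for each culture:

q = D × (Cin − Cout)/Xv

Here D is the perfusion rate, Cin and Cout are that culture's measured inlet and outlet concentrations, and Xv is its viable cell density. Applying the control's Cin to a depleted medium inflates q, because riboflavin that never entered the vessel is counted as consumed. Also estimate the chemical loss rate from cell-free medium under culture conditions, divide it by Xv and subtract it from q.

Finally, interpret the biological response, to which a riboflavin shortage could contribute. Healthy growth does not demonstrate an intact supply: CHO cells can grow normally after exhausting riboflavin during a fed-batch, although passaging in depleted medium can kill them. Compare cultures at matched riboflavin, and treat any response that remains as independent of the shortage.

For other keto acids, formulations or concentrated feeds, keep solutions dark and storage brief, and assay before reformulating. Wherever riboflavin agrees between media throughout use, retain the recipe and make the ordinary comparison.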